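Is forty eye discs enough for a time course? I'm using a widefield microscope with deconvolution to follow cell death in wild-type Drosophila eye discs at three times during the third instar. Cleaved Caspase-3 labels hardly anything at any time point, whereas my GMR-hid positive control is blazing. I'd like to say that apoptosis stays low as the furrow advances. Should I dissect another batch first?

Use your next batch to try anti-cleaved Dcp-1 before you call apoptosis low. Caspase-3 can light up forced death and still overlook the normal kind. GMR-hid tells you the protocol ran properly, but neither that control nor extra discs nor deconvolution can show that the antibody catches baseline death.

At each time point, split wild-type siblings between Caspase-3 and Dcp-1 (Cell Signaling, Asp216, starting at 1:200). They're both rabbit antibodies, so keep them apart. Add phalloidin and look immediately anterior to the furrow, where Dcp-1 can pick out a band of progenitors that Caspase-3 misses. Project your stacks, draw around the anterior eye field, and divide its positive pixels by its total pixels. Keep exposure, processing and threshold identical throughout the series.

You may get no band. The evidence for it is slim, and some labs get nearly empty Dcp-1 images without a known explanation, which is why you should test your own stock. If you do see signal, confirm that triple knockdown of *reaper*, *hid* and *grim* with *optix*-GAL4 nearly removes it. Otherwise, report that both markers detected little under your conditions. That outcome proves neither failed staining nor absence of death.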